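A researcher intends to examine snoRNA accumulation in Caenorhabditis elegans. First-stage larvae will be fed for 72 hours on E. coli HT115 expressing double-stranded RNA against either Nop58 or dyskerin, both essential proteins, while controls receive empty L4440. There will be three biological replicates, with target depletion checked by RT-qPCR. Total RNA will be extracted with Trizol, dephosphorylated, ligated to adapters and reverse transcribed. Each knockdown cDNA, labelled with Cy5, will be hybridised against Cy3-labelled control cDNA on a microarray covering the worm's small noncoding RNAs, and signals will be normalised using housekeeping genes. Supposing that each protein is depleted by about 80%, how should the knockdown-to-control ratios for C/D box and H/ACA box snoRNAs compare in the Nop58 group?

Nop58 is a core protein of C/D box snoRNPs, and these RNAs depend on assembly with their proteins for protection from nucleases. H/ACA snoRNAs use a separate set of proteins, including dyskerin, so losing Nop58 should not directly destabilise them.

One concern is that existing snoRNPs are long-lived and might hide the depletion. To do so, they would have to make up most of the final pool, but larvae grow greatly over 72 hours, even when slowed by knockdown, so most snoRNA must be newly made. Another is that impaired ribosome production delays development, shifting snoRNA levels relative to housekeeping transcripts. This could move both classes somewhat, but it would need to be strongly class-specific to erase the contrast. Likewise, the fixed dye assignment may bias individual probes, but is unlikely to offset a loss across one whole family.

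In the Nop58 group, C/D box snoRNAs should therefore have Cy5/Cy3 ratios mostly well below one, while H/ACA snoRNAs remain near one and clearly higher as a class. The decline will vary among C/D species and need not match the 80% protein depletion.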